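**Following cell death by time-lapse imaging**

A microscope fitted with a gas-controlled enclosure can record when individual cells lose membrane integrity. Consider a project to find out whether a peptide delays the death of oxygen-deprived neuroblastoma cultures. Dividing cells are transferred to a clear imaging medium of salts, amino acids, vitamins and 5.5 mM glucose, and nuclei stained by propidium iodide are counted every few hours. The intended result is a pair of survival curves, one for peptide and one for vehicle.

This imaging medium needs 10% fetal calf serum. Omitting it lowers background fluorescence, but may leave the peptide almost no death to delay. Injury is thought to begin when ATP use outruns glycolytic supply, and serum-stimulated translation accounts for much of that use. A reduced serum concentration cannot be assumed to suffice.

Maintain the cultures in full serum until recording begins. Hold the complete imaging medium under 95% N₂/5% CO₂ for roughly 15 hours, and exchange it immediately before lowering the oxygen. Correct fluorescence against cell-free wells, and express dead cells as a fraction of all cells in each condition, since growth will differ.

Treatments that slow translation should improve survival. Cycloheximide at 5 µg/mL therefore serves as a positive control, and a protective peptide calls for a protein synthesis measurement.

Cell types disagree on this point. Protection by serum withdrawal rests on a single neuroblastoma line, and certain glioma and lung cancer lines respond in the opposite direction. Begin with a 72-hour recording of serum-fed and serum-free wells at both oxygen levels.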